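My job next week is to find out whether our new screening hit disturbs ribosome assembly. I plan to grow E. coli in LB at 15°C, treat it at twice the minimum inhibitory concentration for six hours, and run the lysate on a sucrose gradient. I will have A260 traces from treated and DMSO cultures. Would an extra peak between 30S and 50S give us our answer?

It would only give me a candidate. Under these conditions vancomycin, which doesn't target ribosomes, produces an unidentified particle near 40S, right where 50S precursors sediment. The evidence covers just this setup, but it is mine.

I need DMSO and vancomycin beside the hit, with drugs at matching MIC multiples, sampled at one and six hours. Then I'll look for unprocessed 23S rRNA, missing late-binding proteins and maturation after washout. Those tests aren't known to exclude the vancomycin particle, so I'll judge them together with the controls before calling anything a precursor.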